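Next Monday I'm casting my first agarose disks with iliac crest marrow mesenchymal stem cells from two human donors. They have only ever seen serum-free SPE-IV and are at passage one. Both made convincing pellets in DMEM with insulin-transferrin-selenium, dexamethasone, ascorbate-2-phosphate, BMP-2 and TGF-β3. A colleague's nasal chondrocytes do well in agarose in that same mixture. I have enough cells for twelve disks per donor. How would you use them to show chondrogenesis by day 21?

Keep your SPE-IV bottle out on Monday, because you should include 2.5 mL in every 50 mL of induction medium until harvest. Once dispersed in agarose, cells grown like yours can be dying by day 10 in the very mixture that made good pellets. Chondrocytes tolerate those conditions, so your colleague's success offers no reassurance. The 5% addition maintains viability and leaves the cells able to differentiate.

For each donor, give eight disks the supplemented medium and four the original. That check is worthwhile because the protection is only thinly documented. Each 100 µL disk should hold 900,000 cells in 2% low-melting agarose. Feed on days 1, 2 and 3, and then every two to four days.

On day 10, take two disks per donor from each medium for live/dead imaging without digestion.

On day 21, release the rest with agarase, apply a fixable viability dye, and measure intracellular procollagen IIB in live cells by flow cytometry. Rely on that readout, since collagen II may not have reached the matrix yet.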